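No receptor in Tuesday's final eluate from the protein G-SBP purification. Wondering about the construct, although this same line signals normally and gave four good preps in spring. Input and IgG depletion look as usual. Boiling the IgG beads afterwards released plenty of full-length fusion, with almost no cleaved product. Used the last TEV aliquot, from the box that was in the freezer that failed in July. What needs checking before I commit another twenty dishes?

Dead TEV is my best bet. Full-length fusion was still on the IgG beads, so expression and capture worked and the prep failed at cleavage. The freezer failure fits, and four good preps argue against the construct.

Before growing more cells, I'll get fresh TEV and capture fusion from one or two dishes. I'll split the beads into no enzyme, fresh TEV in Tuesday's buffer if any remains, and fresh TEV in new buffer, then blot beads and supernatants after my usual incubation. A known TEV substrate will serve as the positive control.

- If both digests work, the old aliquot was the problem and I can scale up.
- If only new buffer works, I'll check for old DTT, zinc, cysteine protease inhibitors or a detergent change. About 0.5 mM each of fresh DTT and EDTA should suit, if the receptor tolerates them.
- If only the control cuts, I'll try more enzyme overnight at 4 °C, then sequence across the cleavage site if that fails.
- If cleaved receptor stays on the beads, I'll check the detergent concentration.

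Any unboiled beads kept cold are worth recutting, though the receptor may have deteriorated. I'll store the new TEV in single-use aliquots at -80 °C, and next time keep the IgG beads until I've confirmed release, before starting the streptavidin step.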